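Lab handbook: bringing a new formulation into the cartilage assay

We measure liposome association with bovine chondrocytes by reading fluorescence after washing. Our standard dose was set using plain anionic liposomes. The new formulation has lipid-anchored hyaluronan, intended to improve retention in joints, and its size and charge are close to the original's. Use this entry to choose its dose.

1. Record polymer and attachment, because charge alone cannot predict binding. Poly(L-glutamate) can cut association tenfold when densely end-grafted, yet raise it tenfold when adsorbed over polycation.
2. Assume neither outcome here. Those rough figures reflect one ovarian line, and anchored hyaluronan can increase uptake in CD44-rich liver cancer cells.
3. Test plain and coated particles together on chondrocytes, because effects depend on the cells.
4. Subtract autofluorescence, normalise for brightness and dose, and calculate r = coated/plain to isolate the coating's effect.
5. Try the standard dose divided by r, then verify it, because binding can saturate.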